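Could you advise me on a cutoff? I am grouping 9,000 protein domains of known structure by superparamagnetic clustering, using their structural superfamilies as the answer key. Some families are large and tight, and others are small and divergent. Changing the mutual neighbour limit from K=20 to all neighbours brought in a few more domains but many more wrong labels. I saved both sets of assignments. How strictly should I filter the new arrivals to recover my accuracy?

Your second run reclustered every domain, including those already well placed. They gained edges too, and they can supply most of the extra errors even when the arrivals are mostly right. A filter could remove good assignments while leaving the damage.

Evidence for this pattern is narrow, so test it first. Divide the domains into those clustered in both runs, only the second, or only the first. Using error counts, calculate:

Error change = change among shared + errors among gained − former errors among lost.

If the shared term dominates, restart at K=2. Scan temperature and take every cluster that melts without dividing into subclusters of three or more. Freeze its membership, and substitute the member with the lowest total distance to the rest. Cluster these representatives with the unassigned domains at K=6, then repeat at 20, 64 and all neighbours, scoring representatives by their first assignment.

Compare coverage and error with your saved runs after each round, and stop when additions become too inaccurate. Inspect the early clusters, since freezing also keeps their mistakes.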